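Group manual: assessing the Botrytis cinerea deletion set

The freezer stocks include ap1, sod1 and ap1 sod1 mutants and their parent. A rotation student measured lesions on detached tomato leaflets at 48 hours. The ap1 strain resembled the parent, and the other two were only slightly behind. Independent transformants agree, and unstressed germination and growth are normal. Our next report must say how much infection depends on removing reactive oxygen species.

1. Test all strains simultaneously on attached bean, Nicotiana benthamiana and Arabidopsis alongside tomato. Detached tomato can largely hide defects, including that of ap1. Use three runs, five plants per host and at least three inoculations per plant and strain.
2. Apply ungerminated conidia at 100,000/mL, because pregermination increases oxidant tolerance.
3. At 48–60 hours, record lesion frequency. Subtract droplet area from infected area and divide by the parent's mean for that host and run, so that hosts are comparable.
4. Fit strain, host and strain × host, accounting for run and plant. Report hosts separately if the interaction is supported, because none reveals everything.
5. Inoculate normal and RBOHD activation-impaired Arabidopsis, since the knockout has altered growth and hormones. The parent also benefits, so calculate R = (mutant/parent on impaired plants) / (mutant/parent on normal plants). A confidence interval above one implicates host oxidants. Expect partial rescue.
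6. Compare attached and detached tomato before crediting species differences. Evidence for the host ranking is thin, and a weaker tomato burst remains untested.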